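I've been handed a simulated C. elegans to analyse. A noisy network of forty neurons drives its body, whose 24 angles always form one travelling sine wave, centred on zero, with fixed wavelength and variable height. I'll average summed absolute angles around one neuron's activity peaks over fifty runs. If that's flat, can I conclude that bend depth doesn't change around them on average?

An aggregate can disguise a change, provided that it has separate parts to trade against each other. Real worms have undulation and turning. For them, I'd rebuild posture from the first two principal components and from the remainder, then average each amplitude around peaks during forward travel.

This body, however, is always a pure wave. There is no turning remainder to absorb a change, and the total scales directly with wave height. I'll use the ordinary sum, calculate confidence limits across runs, and read a flat result as no average change in depth, within those limits.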